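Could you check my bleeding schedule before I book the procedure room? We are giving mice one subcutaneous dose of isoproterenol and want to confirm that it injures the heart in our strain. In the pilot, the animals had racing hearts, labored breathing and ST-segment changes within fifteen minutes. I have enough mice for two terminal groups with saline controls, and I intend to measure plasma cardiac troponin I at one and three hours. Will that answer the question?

Yes, keep your schedule. Early bleeds can mislead when one dose causes illness days later, because markers may rise and fall during the apparently healthy interval. That calls for samples at about 24 and 48 hours. Your mice show cardiac signs within fifteen minutes, which points to rapid injury and makes one to three hours appropriate.

Randomize the mice to treatment and collection time, with saline controls at both times. Bleed everyone by the same route under the same anesthesia. Avoid cardiac puncture, since the needle itself can release troponin. Process the plasma identically, use an assay validated for mice, and compare each treated group with its own controls. If you add myoglobin or heart-type fatty acid binding protein, trust troponin most, because skeletal muscle also releases those two.

A clear rise supports cardiac injury, while a negative result applies only to the hours tested. Laboratories report mixed results on how long markers stay raised, so check your own model before relying on any later bleed.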